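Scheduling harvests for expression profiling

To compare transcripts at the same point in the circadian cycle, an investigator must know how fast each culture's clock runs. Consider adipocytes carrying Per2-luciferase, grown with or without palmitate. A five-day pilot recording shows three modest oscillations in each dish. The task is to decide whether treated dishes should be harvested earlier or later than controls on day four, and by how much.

A schedule built on one period estimate may shift the harvest the wrong way. When faint cycles change shape, different estimators can yield significant effects of opposite sign. Therefore, calculate each dish's period from a damped cosine fit and from the intervals between peaks, troughs, rising mean-crossings, and falling mean-crossings. Compare treatment with control separately for all five, since averaging conceals disagreement. If the signs match, choose harvest times covering the range of estimates. If significant effects conflict, regard the period change as unresolved and sample both groups across a full cycle.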